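To learn whether the scaffold protein AKAP9 helps neurons start axons, researchers displace it with a fragment. Over several days the fragment reduces survival, and dying neurons get scored as failing to start.

Barium chloride is injected into mouse muscle to rouse its stem cells, but also kills many. Large volumes lower yields and delay division, although later repair looks similar. In both cases, a heavy treatment removes the cells whose response is awaited.

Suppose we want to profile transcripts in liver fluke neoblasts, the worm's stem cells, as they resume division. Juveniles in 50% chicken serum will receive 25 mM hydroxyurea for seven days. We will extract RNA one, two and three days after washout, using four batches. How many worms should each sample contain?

This schedule also needs cells to respond after a long, strong exposure, during which injury can accumulate. Hydroxyurea corresponds to the fragment or barium, and neoblasts to the depleted responders, although their death is unproven. The profiles would probably record growth and relief from stress, mislabelled as renewed division.

More worms won't help, because this regimen cannot be treated as a reversible arrest. Three days after washout, juveniles are growing but nuclei labelled with EdU, a marker of DNA synthesis, remain scarce. Neoblast transcripts should therefore stay low. First pilot lower doses, shorter exposures and longer washouts, using 24-hour EdU pulses and age-matched controls. Set sample sizes and harvest times only once labelling demonstrably falls and returns.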